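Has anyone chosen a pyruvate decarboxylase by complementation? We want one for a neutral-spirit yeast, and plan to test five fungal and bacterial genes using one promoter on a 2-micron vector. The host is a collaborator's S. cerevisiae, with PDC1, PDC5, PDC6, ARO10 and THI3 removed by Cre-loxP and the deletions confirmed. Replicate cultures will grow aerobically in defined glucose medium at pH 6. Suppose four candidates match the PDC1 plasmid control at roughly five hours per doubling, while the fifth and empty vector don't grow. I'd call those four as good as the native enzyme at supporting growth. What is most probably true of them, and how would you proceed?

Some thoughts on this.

The empty vector's failure shows that growth on glucose depends on the introduced gene, so the four candidates almost certainly supply pyruvate decarboxylase activity. The fifth may be inactive or simply poorly expressed.

Calling the four equivalent to Pdc1 requires more, because growth compares enzymes only while their activity limits it. Healthy laboratory yeast doubles in roughly two hours or less on defined glucose, and multicopy PDC1 should restore something close to that. Here even the native enzyme gives five hours. Five different enzymes arriving at the same slow rate suggests a shared ceiling set by something else.

Aeration and pH 6 are unlikely to explain so large a deficit. Plasmid burden could contribute, although it usually costs less, and a weak promoter should tend to expose catalytic differences. Losing THI3 impairs thiamine regulation, but standard defined medium supplies the vitamin. That leaves the host's history as the leading suspect. Repeated Cre-loxP deletion leaves several loxP sites that can recombine with each other, rearranging chromosomes, while successive transformations of a sick strain can fix other mutations. Confirming that five genes are absent does not establish that the remaining genome is sound.

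Most probably, then, all four are functional, but a host defect is hiding any differences, and some could fall short of Pdc1 in a vigorous yeast. The shared ceiling is a fairly confident inference, whereas its origin in Cre recombination is tentative.

The best course is to carry all four into a freshly built host, preferably the intended spirit strain with deletions made by Cas9, and compare them as single copies at the PDC1 locus. Before ranking them on growth, ethanol and fusel alcohols, confirm that the matching PDC1 control grows nearly as fast as the unedited parent.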